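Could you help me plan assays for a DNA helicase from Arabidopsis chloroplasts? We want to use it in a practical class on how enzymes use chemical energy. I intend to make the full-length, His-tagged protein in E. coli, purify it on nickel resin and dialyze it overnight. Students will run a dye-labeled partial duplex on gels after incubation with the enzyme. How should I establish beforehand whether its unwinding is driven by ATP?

Begin by assaying with and without 4 mM ATP, alongside untreated and heat-separated substrate. If unwinding occurs only with ATP, your standard preparation is sufficient.

If it also occurs without ATP, dialyze further before interpreting it. The thioredoxin-tagged core of the phage helicase Wildcat Gp80 can show such activity in vitro after overnight dialysis, yet needs ATP after additional dialysis. Nucleotide traveling with the protein is the suspected reason. The effect is established for that construct, but a full-length plant enzyme should not be assumed exempt.

1. Examine the DNA products. Shortened DNA points to a nuclease, either a contaminant or the protein itself. For intact released strands, continue below.

2. If you have an identically purified Walker A mutant, test it. Equal activity without ATP means you should look first for contamination or passive strand binding, since fueled unwinding should need an intact nucleotide site.

3. Record A260/A280 and split the preparation. Dialyze one portion against fresh buffer and hold the other equally cold for the same time. This separates the effect of dialysis from that of storage.

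4. Follow the ratio, since there is no established duration. A decline from about 1 to about 0.6 is a rough guide, but neither identifies the material nor proves complete removal.

5. Confirm by 12% SDS-PAGE that the protein remains, and match the concentrations of the two portions.

6. Assay each portion with and without 4 mM ATP on the same gel.

If either portion is inactive even with ATP, suspect damaged protein. If neither requires ATP, dialyze longer and test for nucleic acid, nucleases and passive melting. If both require it, storage was enough and either is usable. If only the redialyzed portion requires it, you have detected the problem without learning its cause. Give that portion to the class, and record that unwinding required ATP after extended dialysis.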